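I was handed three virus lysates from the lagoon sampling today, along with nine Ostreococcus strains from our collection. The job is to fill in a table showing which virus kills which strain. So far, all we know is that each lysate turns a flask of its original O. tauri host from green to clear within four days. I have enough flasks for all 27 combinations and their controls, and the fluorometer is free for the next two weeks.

Flasks alone would shortchange this table. A strain that stays green in liquid may still clear in soft agarose, and on less susceptible hosts I could miss about half the plate positives. That estimate is thinly supported, but extra flasks cannot check it. Occasionally only liquid shows lysis, so every pair gets both tests, with shared lysates, starters, light and temperature. I will spot 3 µl in duplicate onto cells in 0.15% agarose, read at seven days, and follow flask fluorescence against controls for fifteen. Each format gets its own column.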